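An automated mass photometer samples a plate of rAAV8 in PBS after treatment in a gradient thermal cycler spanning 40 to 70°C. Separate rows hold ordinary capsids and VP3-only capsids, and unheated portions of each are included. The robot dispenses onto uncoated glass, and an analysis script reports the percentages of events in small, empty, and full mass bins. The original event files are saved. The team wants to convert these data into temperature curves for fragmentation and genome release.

The gradient crosses roughly 60°C, where ordinary rAAV8 starts sticking to glass while VP3-only capsids keep unbinding. Exposed VP1/VP2 N-terminal regions are the probable cause.

An arrival produces a positive mass, and a departure produces a negative one. Brief contacts appear to add small signals of both signs, although this mechanism is inferred. Thus, the small bin contains L = fragments + DNA + blank + A, where A is the contact background.

Subtracting buffer leaves A, which requires capsids. Subtracting an unheated control leaves A(heated) − A(unheated), which turns negative when capsids stick. Damaged ordinary capsids can therefore look cleaner, and VP3-only capsids comparatively fragmented. The analysis must follow adhesion first.

1. Plot signed histograms for every well, including both untreated controls.
2. Count events in mirrored capsid windows and calculate U = unbinding/(binding + unbinding). If every arrival leaves, U is 0.5. If all stay, it is zero.
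3. Compare counts from 0 to 2 MDa with those from −2 to 0 MDa. Suspect A when both track U. Symmetry is not guaranteed, so their difference is not a quantitative correction.
4. Identify the real terms independently. Nuclease should remove a free-genome peak. Fragments should sediment more slowly than capsids in sedimentation velocity at 230 and 260 nm. If nothing does, treat the spread as background, and if untested, leave it unassigned.
5. Calculate empty/(empty + full). Noise enters the empty window, so require a value above the mean plus three standard deviations of an independently verified full-only control. Preferential loss of full capsids also raises this ratio. To infer ejection, start with verified empty-free material or track each population against a standard, such as pBR322 on APTES-coated glass.
6. Measure with and without nuclease, because tethered, ejected DNA can keep a capsid at full mass.
7. Measure the absorbance removed by low-speed centrifugation, since large aggregates can escape counting.

Repeat these checks whenever the serotype, buffer, or surface changes.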